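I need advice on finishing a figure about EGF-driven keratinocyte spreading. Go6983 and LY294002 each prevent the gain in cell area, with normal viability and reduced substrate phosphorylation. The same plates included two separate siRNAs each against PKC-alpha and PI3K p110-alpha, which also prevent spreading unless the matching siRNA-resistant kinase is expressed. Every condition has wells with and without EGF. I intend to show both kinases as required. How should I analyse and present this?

Go ahead with that conclusion. This pair of drugs causes trouble when it supplies the only evidence, because both reportedly affect L-type calcium channels, and one channel effect can pass for two kinase requirements. Your rescued knockdowns settle the matter. Spreading disappears and returns with each kinase in wells containing neither compound, which no shared drug action could explain.

For each independent experiment, subtract the mean area without EGF from the mean area with EGF under the same treatment. Divide that gain by the gain in the matching control, using vehicle for the drugs and non-targeting siRNA for the knockdowns. Plot one point per experiment with confidence intervals for the means, and compare the unnormalised gains in a model that treats experiment as a block.

Put the drug, knockdown and rescue results side by side, with the blots underneath. State that PKC-alpha and p110-alpha are required for EGF-induced spreading in these cells, without implying an order between them. You do not need a channel blocker series to support that statement.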